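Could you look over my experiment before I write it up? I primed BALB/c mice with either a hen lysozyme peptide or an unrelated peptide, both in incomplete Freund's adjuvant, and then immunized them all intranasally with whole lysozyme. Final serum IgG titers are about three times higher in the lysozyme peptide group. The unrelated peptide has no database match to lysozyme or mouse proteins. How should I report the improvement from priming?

For now, report only that the groups differ. An unrelated peptide can itself lower later titers about threefold, even without homology or detectable immunogenicity after priming. How often this happens is unknown, but it could explain your entire gap.

Repeat both groups alongside mice primed with adjuvant alone, giving everyone identical lysozyme immunizations. Compare log10 titers by ANOVA with Tukey intervals. Claim improvement only if the lysozyme peptide beats both controls. If it matches adjuvant alone while the unrelated peptide falls below, report suppression by the control. Wide intervals leave the question open.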